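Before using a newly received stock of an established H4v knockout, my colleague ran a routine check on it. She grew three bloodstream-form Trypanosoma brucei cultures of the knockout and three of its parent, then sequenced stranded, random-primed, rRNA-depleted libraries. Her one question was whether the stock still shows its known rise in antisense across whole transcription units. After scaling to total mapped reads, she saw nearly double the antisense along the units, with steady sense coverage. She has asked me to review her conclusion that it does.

Her approach is right for this question. Depleted libraries become misleading when the target is a local antisense peak at a termination site, such as follows loss of base J. Their abundant baseline antisense probably swamps those peaks, which is why J mutants call for poly(A) selection and uncharacterized mutants need both preparations. Here the line is an established H4v knockout, and the target is its broad increase. Depletion detects that directly, whereas poly(A) libraries would barely register it.

I would therefore review the work in the ordinary way.

1. Confirm that the three cultures per strain were grown independently and that the software's strand setting matches the kit. A reversed setting would swap sense and antisense.
2. Count the two strands separately along each chromosome in 5 kb windows, moving 1 kb at a time. Use wider windows if reads are scarce.
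3. Assign antisense according to the direction of each unit, bearing in mind that readthrough at a head-to-tail junction counts as sense.
4. Keep her scaling to reads per million mapped, and divide knockout by parent. Scaling to total antisense or to unit interiors would erase the very increase she is checking.
5. Draw the ratios against unit boundaries, and confirm that the elevation spans the units in every replicate. Something approaching twofold is the expected size.
6. Confirm that sense ratios stay near one, so that a general scaling error cannot explain the increase.

If those checks hold, her conclusion stands and she needs no further libraries. The record should say that the stock shows the expected unit-wide increase in steady-state antisense in rRNA-depleted RNA. She can then go ahead and use it.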